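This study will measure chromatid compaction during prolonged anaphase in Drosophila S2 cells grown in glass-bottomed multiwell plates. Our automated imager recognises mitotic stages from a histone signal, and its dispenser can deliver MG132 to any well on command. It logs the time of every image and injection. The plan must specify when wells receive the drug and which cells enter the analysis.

Wells will receive 20 µM MG132 once many metaphase positions have been registered, followed by at least two hours of imaging. Eligible cells will be those whose anaphase begins about 30–60 minutes after injection and whose chromatids stay condensed.

Separation will not trigger dispensing. Although that timing serves human RPE1 and U2OS cells, S2 cells would leave mitosis before inhibition developed, however fast the dispenser. Because evidence for the window is limited, we will confirm it on the first plate by plotting outcome against onset time minus injection time.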